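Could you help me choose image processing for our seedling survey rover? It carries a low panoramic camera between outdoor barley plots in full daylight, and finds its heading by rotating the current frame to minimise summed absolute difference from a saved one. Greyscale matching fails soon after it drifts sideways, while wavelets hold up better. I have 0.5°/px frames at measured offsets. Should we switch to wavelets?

Each of your frames records dark plants against bright sky. When the rover drifts, nearby plants shift most, swapping sky and leaf pixels and creating large differences that probably steer the match. Wavelet details turn uniform sky into zeros, so their lead could come from that alone.

First, choose a sky threshold from the intensity histogram and check that the mask spares pale soil. Zero the sky in saved and current frames, keep everything else, and confirm that skyline contrast falls. This step matters most, as it can bring pixels from roughly last to level with edges and ahead of wavelets at 1°/px.

Then compare raw pixels, adjusted pixels, Canny edges and first-level vertical Haar detail magnitudes at 0.5, 1, 2 and 4°/px. Find the offset where 10% of locations have errors above 22.5°. Expect any wavelet lead at the finest setting, since downsampling blurs useful distant detail.

Repeat with 5° and 10° of pitch and roll, and with an obstruction. Switch only if wavelets beat adjusted pixels under the conditions your rover meets.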